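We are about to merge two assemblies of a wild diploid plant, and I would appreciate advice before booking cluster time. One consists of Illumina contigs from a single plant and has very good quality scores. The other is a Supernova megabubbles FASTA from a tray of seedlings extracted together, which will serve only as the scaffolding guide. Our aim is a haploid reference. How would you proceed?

Your guide is a megabubbles export of mixed seedlings, so it contains alternative haplotypes. Scaffolding can insert these as separate loci despite clean contigs, leaving many or most complete BUSCOs falsely duplicated.

Sequence one plant instead, export with pseudohap2, and keep one pseudo-haplotype. Since extra alleles can survive even there, inspect BUSCO duplication, look for half-depth regions, and compare length with that plant's k-mer estimate. If they indicate redundancy, run Purge Haplotigs and reassess, sparing duplicates that depth supports. Only then scaffold, and compare BUSCO before and after, because scaffolders differ.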